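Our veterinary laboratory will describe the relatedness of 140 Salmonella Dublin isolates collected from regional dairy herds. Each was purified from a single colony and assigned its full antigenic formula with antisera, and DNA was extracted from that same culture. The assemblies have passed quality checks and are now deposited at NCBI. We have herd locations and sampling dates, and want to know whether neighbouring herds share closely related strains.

Include all 140 isolates as Dublin and proceed with a standard SNP analysis.

Serovar membership needs further work when genomes are chosen by a database's precomputed call. Such calls can change when the same program is run locally, often toward one relative, and resolving them takes antigen-gene trees and genome clustering. Here the names came from antisera applied to the very cultures that were sequenced. NCBI only holds the files, and its predictions played no part in selection.

We will map reads to a closed Dublin reference, mask repeats, prophages and recombinant regions, and infer a maximum-likelihood tree with bootstrap support. Pairwise SNP distances will be summarised within herds, between neighbouring herds and between distant herds. The association between genetic and geographic distance will be tested by permuting locations among herds, because isolates from one herd are not independent.

Divergent isolates will be retained. Close clusters will be interpreted alongside sampling dates as evidence of shared strains, without assuming a direction of transmission.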